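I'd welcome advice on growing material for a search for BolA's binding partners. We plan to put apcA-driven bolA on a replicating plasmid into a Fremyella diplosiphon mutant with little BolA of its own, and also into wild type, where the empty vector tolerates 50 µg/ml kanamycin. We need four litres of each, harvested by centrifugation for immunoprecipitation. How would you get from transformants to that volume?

You will be expanding cells through many generations while selecting for a plasmid whose product they can stand only so much of. Under those conditions, the cells best equipped against the drug are probably those richest in plasmid, and therefore closest to a fatal excess of protein. A host that makes less of its own may have more room, though still a limited amount.

Both your strains face that limit with BolA. Your mutant may be especially deceptive, because the low-BolA ΔrcaE host with this construct can grow initially at around 20 µg/ml kanamycin and lyse a few subcultures later. That could be just as you reach four litres, with your complexes spilling into the medium.

Plan on roughly a tenth of the empty-vector dose: about 3.5 µg/ml for wild type and about 6 for a low-BolA host, a quarter or so of what its early growth suggests. Include low-dose plates when selecting transformants, although the right plate dose is not established. Confirm the liquid dose separately in each host with twofold steps from 50 to about 1.6 µg/ml, alongside plasmid-free cells. Take them through several subcultures, spinning a sample each time and rejecting doses that turn the supernatant blue or pink. Then verify the plasmid, confirm elevated BolA by immunoblot, and hold the chosen dose through every stage of the scale-up.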